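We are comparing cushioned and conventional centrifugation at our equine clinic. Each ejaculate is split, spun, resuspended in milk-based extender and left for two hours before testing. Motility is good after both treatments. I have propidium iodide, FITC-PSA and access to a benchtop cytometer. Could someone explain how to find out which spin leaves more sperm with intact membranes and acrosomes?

Stain the sperm live and acquire them promptly, with identical timing for both treatments. The conventional assay suits your samples.

It goes wrong when sperm are incubated under capacitating conditions, with albumin, calcium and bicarbonate. There the motile cells adhere to one another and disappear from the single-cell gate, making the remainder look deader and more reacted than the whole sample. Yours spend their two hours in milk-based extender, which does not promote that agglutination, so you have no need to fix and dissociate them.

1. Read total motility on a warmed aliquot from each tube when you take the cytometry sample.
2. Dilute another aliquot to about one million sperm/mL in your usual isotonic staining buffer. Handle both treatments equally gently.
3. Add propidium iodide and FITC-PSA at concentrations titrated for your instrument, and leave them in the dark for about ten minutes. Stagger the tubes so that none waits longer than another.
4. Prepare unstained and single-color controls to set compensation and quadrants. Sperm damaged by freezing without cryoprotectant make a useful positive control.
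5. Run diluted extender alone to see where milk particles fall, then draw your sperm gate to exclude debris and doublets.
6. Collect around 10,000 sperm per tube without changing the settings.
7. Score propidium iodide-negative events as membrane-intact. Since these cells have not been permeabilized, PSA-positive events have reacted or damaged acrosomes.

The figure you want is the number negative for both stains, divided by all gated sperm and multiplied by 100. Subtract the conventional result from the cushioned result for each ejaculate, and summarize those paired differences, allowing for repeated ejaculates from one stallion. Put motility in the same table. You should normally find membrane integrity close to it or a little higher, since some living sperm will be stationary.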